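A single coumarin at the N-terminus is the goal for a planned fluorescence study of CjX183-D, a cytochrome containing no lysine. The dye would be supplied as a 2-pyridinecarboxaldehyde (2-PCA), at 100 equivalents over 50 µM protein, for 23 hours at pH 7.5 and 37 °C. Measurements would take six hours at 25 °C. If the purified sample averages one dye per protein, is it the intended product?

Let p₀, p₁ and p₂ be the fractions carrying zero, one and two dyes. The average is p₁ + 2p₂. Because the fractions sum to one, this equals 1 + p₂ − p₀. Any mixture with equal bare and doubly labeled shares therefore averages one. On CjX183-D, 2-PCAs leave p₂ at about a quarter to two-thirds after dialysis.

Each dye adds mass, so intact mass spectrometry separates the terms. Measure an aliquot before and after 24 hours of dialysis at 4 °C, including adducts 18 Da above the expected dehydrated products. Measure again after six hours of dialysis at 25 °C. If doubles survive the cold step, or too little single label lasts, repeat with another reagent. An oxazoline or 2-ethynylbenzaldehyde labels this protein only once.

A labmate asks, "What makes the second dye stick, and would knowing change the plan?"

The cause is unsettled. It could be an unusually reactive residue or a second addition at the N-terminus. Either spoils a one-dye preparation, so screen those two alternatives now, and map the chosen label to confirm its position.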